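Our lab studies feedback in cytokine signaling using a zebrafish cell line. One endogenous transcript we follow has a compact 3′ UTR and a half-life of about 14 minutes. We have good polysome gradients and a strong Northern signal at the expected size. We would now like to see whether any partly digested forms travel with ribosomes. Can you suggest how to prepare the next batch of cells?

Shut off transcription for one half-life, here 14 minutes, before you arrest the ribosomes. Try 5 µg/mL actinomycin D, followed by 100 µg/mL emetine for a further ten minutes before lysis. With emetine alone, continual synthesis keeps the intact band overwhelming. Once synthesis stops, older transcripts are trimmed without being replaced, so you get less total signal but proportionally more intermediates. These doses are borrowed from Drosophila cells and may need adjusting. Verify that your polysome trace is unaffected, and judge the enrichment against both a briefer shutoff and none.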